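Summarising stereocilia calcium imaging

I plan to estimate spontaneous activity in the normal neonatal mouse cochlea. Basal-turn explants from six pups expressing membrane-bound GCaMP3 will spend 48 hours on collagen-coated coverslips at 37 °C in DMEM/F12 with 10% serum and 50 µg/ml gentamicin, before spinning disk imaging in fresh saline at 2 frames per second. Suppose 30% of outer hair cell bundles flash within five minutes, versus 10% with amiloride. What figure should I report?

Before doing the subtraction, consider what these cells have been through. Dissection can injure bundles, though carefully prepared neonatal explants generally keep transducing for days, so that alone would only qualify your estimate.

The gentamicin matters much more. At 50 µg/ml it is roughly 100 µM, a concentration used deliberately to kill hair cells in neonatal explants within one to two days. It enters through transduction channels and accumulates, and basal outer hair cells are the most vulnerable. Your 48 hours is ample for that injury, and a few minutes in fresh saline will relieve channel block without removing the trapped drug or reversing the damage.

Expect substantial outer hair cell loss, with the remaining bundles belonging to injured or poorly transducing survivors. Injury could add flashes, while loss of transduction could remove them, so you cannot correct for the bias. Amiloride doesn't settle this, since it also blocks channels in damaged cells.

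I wouldn't report either 30% or the 20-point amiloride-sensitive difference as normal activity. They describe only surviving bundles after gentamicin exposure. Repeat with no antibiotic or with ampicillin, ideally alongside acute explants, and confirm that the hair cell rows are intact. Then report the fraction flashing per five minutes, with and without amiloride, as an ex vivo estimate.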